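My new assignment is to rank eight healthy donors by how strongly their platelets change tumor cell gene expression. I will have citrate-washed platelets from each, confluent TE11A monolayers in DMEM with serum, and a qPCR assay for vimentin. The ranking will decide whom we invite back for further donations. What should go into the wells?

Most people would simply pipette platelets into the usual medium. That induces vimentin mRNA, but understates the TE11A response on which my ranking rests. Chelating calcium with 2 mM EGTA strengthens it without shifting the baseline. I must measure carefully, since above 3 mM the induction nearly disappears. Were I using another line, I would try calcium-equimolar EGTA against none before calling it a poor responder. For every donor, I will give fresh medium, add 2 mM EGTA, follow immediately with platelets, and harvest at 18–20 hours alongside EGTA-matched no-platelet wells.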